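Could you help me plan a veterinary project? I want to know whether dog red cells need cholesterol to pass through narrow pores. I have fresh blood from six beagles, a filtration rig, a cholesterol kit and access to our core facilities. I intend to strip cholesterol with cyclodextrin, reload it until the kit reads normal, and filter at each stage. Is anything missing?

Add a check on where the cholesterol ends up. In human cells, reloading can normalize the total while cholesterol-rich patches at the rim stay absent and filtration stays poor. Your kit would approve such an incomplete rescue.

1. Pilot the imaging on untreated dog cells, because the human evidence is limited and may not transfer. Confirm that rim patches exist, including on unspread cells. Avoid refrigeration, which removes patches.
2. Use those replicates to define acceptable variation.
3. At every stage, assay cholesterol and stain live cells with 0.55 µM mCherry-D4, a cholesterol-binding probe, in 1 mg/mL albumin for 25 minutes at 20 °C.
4. Wash, give the cells four minutes to attach to poly-L-lysine and four to spread, then image confocally at once.
5. Above all, tally edge and central patches separately per cell face. Brightness cannot substitute, because the probe also binds outside patches.

Call a dog's cells restored only when content, patch count and rim proportion all return. If only content and central patches do, say so, and do not treat poor filtration as ruling cholesterol out.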